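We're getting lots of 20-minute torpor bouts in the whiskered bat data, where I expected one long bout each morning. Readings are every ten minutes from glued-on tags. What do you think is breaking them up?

Most likely your scoring threshold is breaking them up. Twenty minutes is only two readings, and skin temperature hovering near the cutoff will cross it repeatedly, turning one shallow bout into many. Even a bat this small has little time to cool substantially and rewarm in that interval.

Plot a few mornings of raw readings with the threshold and roost or air temperature overlaid, and look at what separates the bouts. If the trace wobbles within a degree or two of the line, it's the threshold. Use separate entry and exit values, with the exit about 2°C higher, and require three consecutive readings to change state. Check too that the cutoff sits clearly below each bat's normal resting temperature, or you may be scoring ordinary rest as torpor. If it instead runs through a long cold stretch, it may be based on modal or pre-emergence readings, which can both be low in bats that use torpor heavily. In that case, try each bat's 80th percentile of all readings minus 3°C as a rule of thumb, checking that the percentile falls among warm readings.

If the bat stays cold and the breaks coincide with missing readings or single wild values, the script is probably ending bouts at signal dropouts or noise. Remove the impossible values and bridge gaps of one or two readings when both sides are torpid. This takes only minutes to check and is especially likely if you're logging pulse rates from a distant receiver.

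If the bat is mostly warm, with abrupt dips towards air temperature, suspect a lifting tag. That usually affects particular individuals and worsens in the days before the tag drops, so exclude the record from where it starts.

Real interruptions look like smooth cooling over several readings, followed by a steep climb to normal resting temperature. If you see that, keep them, since reproductive females in particular may use only short, shallow bouts. Several bats in one roost warming together would point to sun or disturbance.

Test any new rule against about ten bat-days scored by eye, then apply it to every bat. If bout counts still swing when you move the threshold by 2°C, report total daily time in torpor, which is much less sensitive to fragmentation.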